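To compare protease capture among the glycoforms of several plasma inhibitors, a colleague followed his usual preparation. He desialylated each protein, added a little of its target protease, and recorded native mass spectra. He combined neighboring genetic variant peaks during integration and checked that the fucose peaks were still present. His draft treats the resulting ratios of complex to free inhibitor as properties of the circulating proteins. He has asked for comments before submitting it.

The draft needs untreated controls, because digestion can change function. In alpha-1-antitrypsin M1V, core fucose favors elastase complexes, but desialylation abolishes that advantage while leaving the fucose attached. The likely explanation, inferred with help from simulations, is that fucose repositions sialylated tips that reach the reactive center loop.

1. Most importantly, assay untreated and desialylated aliquots of every protein with the same substoichiometric protease dose, wherever both spectra resolve. Confirm complete digestion, since one sialic acid (291 Da) resembles two fucoses (292 Da).

2. Pair peaks differing only by one fucose (146 Da), and integrate variants separately. M3 is just 14 Da lighter than M1V and shows no fucose effect even when sialylated.

3. Calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated), in at least three independent experiments. Share a reference when F and its uncertainty fall within assay tolerance around one. Expect a shared reference for desialylated M1V and separate ones for sialylated M1V. If digested M1V gives F above one, look for residual sialylation and overlapping adducts.

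4. Assign linkages in another aliquot using neuraminidase and galactosidase. Antennary fucose protects one galactose, leaving that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, add N-acetylglucosaminidase to widen the gap to about 365 Da.

5. Locate the fucose by glycoproteomics. In alpha-1-antitrypsin, fucose at Asn271 (precursor numbering) is mostly core-linked. Antennary fucose and extra branches lie mainly at the distant Asn107 and have no known effect on capture, although the antennary fucose evidence comes from trimmed protein and cannot exclude an effect in intact material.

He should not assume that every inhibitor behaves like M1V. Desialylated alpha-1-antichymotrypsin retains glycan effects and needs separate references. Each ratio should be labeled with its protein, variant and treatment, and none should be presented as an equilibrium binding constant.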